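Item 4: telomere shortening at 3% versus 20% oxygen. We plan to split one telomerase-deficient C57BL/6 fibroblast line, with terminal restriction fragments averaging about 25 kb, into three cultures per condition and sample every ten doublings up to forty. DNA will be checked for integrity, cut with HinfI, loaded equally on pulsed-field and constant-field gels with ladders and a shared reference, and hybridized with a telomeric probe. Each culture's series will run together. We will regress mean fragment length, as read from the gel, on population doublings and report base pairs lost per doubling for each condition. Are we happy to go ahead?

HinfI cuts most genomic DNA into small pieces and spares telomeric repeats, but it also leaves some subtelomeric DNA on every terminal fragment. Does that matter here? It would inflate an absolute telomere length. These cultures all come from one line, however, so the extra DNA should be essentially the same throughout, affecting the intercept of the regression and leaving the slope alone.

What else does oxygen do? At 20% it slows mouse fibroblasts and can push them into senescence. Plotting against doublings accounts for the slower growth, although arrest or death of some cells means that the survivors divide more often than the counts suggest. Selection of tolerant clones is also a risk. These effects limit claims about mechanism, but the reported quantity is loss per population doubling, and three separate cultures give erratic takeovers a chance to show themselves. Oxygen cannot confound the result by altering telomerase activity, since the line has none.

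Could oxidative nicks or rough extraction pass for shortening? Isolated nicks scarcely change the size of DNA run as a duplex, and denaturation for probing comes after separation. Shearing would shorten fragments, but the integrity check already addresses that.

The gels have their own effects. A constant field compresses fragments around 25 kb, which could flatten a real decline, but the pulsed-field gel resolves this range. A loss of even 50 to 100 base pairs per doubling would total 2 to 4 kb, which should be measurable there. Equal loading limits mobility differences caused by DNA mass, running each series together keeps gel variation out of its slope, and the ladders and shared reference connect the runs.

Finally, the probe gives more signal from longer repeat tracts, pulling an intensity-based mean upwards. Both conditions start from the same distribution and are read in the same way, so this is unlikely to manufacture a difference between them. Any interstitial repeats it detects should appear as stationary bands.

Go ahead as planned, with the pulsed-field gels supplying the lengths for the regression.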